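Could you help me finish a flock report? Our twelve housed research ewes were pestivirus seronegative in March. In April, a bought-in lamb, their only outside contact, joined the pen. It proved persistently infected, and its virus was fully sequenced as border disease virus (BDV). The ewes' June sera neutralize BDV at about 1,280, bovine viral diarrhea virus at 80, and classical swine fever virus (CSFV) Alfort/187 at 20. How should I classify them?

The lamb's sequence already identifies the virus your ewes met. Relying on Alfort/187 is risky when the exposure is unknown, because sheep infected with CSFV-related ovine pestivirus can neutralize that genotype 1 strain less than BDV, and it takes genotype 2 strains or the ovine virus to reveal them. Your ewes seroconverted beside a confirmed BDV shedder, with no other contact, so your panel is sufficient. Divide each ewe's BDV titer by her next highest and check that the ratio reaches four. Yours is about sixteen. Report BDV infection, citing the sequence.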